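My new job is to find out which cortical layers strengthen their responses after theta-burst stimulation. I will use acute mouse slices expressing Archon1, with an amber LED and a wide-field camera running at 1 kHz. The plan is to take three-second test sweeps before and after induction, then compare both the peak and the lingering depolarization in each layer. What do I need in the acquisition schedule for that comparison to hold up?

I need sweeps without shocks. On at least one rig like mine, Archon1 slices dim by 4–5% in three seconds, more than a typical response, and stability in laser-lit cells is no guarantee here. Before and after induction, I'll record two stimulus-free sweeps, matching the test's field, duration and light. For each layer, I'll note the first one's starting brightness and absolute and percentage loss, then subtract it from the test. Subtracting it from the second estimates my error. I'll count a change in lingering depolarization as potentiation only if it far exceeds that leftover or an electrode confirms it.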